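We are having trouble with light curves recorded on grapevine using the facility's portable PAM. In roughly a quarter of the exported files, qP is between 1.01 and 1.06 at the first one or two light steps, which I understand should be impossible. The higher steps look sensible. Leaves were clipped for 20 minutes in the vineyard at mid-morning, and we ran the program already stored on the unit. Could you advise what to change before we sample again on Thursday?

The likeliest problem is the Fo′ value that the stored program uses. Since qP = (Fm′ − F)/(Fm′ − Fo′), it exceeds 1 whenever F falls below Fo′. The two are very close in weak light, so small errors show up there first.

Open a few affected files and check these in order:

1. If Fo′ is missing or identical at every step, the software is probably substituting dark Fo, and quenching can take F below that. Enable the far-red Fo′ routine, or recalculate using Fo′ = Fo/(Fv/Fm + Fo/Fm′).

2. If Fo′ already matches that formula, suspect an inflated Fo, particularly if those files also have low Fv/Fm. Sunlight leaking into the clip or a strong measuring beam can cause this. Cover the clips with foil, seat the fibre before opening the shutter, and lower the beam until Fo no longer creeps upwards.

3. If Fo′ was measured but exceeds F, the far-red routine is not giving a true minimum. Check that the source works and try 5–10 seconds at a few intensities. On some units, far-red also slightly brightens the measuring beam, inflating Fo′. Toggle it on an inert fluorescence standard at the same settings and, if the signal rises, divide Fo′ by the on/off ratio. If Fo′ still reads high, use the calculated value.

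For Thursday, save your own copy of the program and extend dark adaptation to at least 30 minutes, keeping clipped leaves shaded so they don't heat up. Use about eight steps from 50 to 1,800 µmol. Steps of 30 seconds suit rapid comparisons, whereas steady-state values need several minutes each. Keep the old timings and light steps if you need to pool dates. Predawn Fv/Fm on a few vines, normally 0.80–0.84, will show how much quenching persists in your mid-morning readings.

Try the program on five or six leaves on Wednesday and inspect the export. Your existing curves are probably recoverable, but recalculate every file and step the same way, because the bias can extend to values that look sensible. Flag any remaining values above 1 rather than rounding them down.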